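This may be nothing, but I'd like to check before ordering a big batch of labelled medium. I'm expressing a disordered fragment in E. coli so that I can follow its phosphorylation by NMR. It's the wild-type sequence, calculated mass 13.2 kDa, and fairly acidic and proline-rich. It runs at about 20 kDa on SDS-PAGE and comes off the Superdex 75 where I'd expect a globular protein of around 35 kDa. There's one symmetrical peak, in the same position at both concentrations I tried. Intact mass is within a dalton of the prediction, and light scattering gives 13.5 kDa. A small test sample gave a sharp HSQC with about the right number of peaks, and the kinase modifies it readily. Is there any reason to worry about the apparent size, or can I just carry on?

You can carry on, because this is how a well-behaved disordered monomer should look. Acidic, proline-rich sequences usually run slowly on SDS-PAGE, partly because they bind SDS poorly, and an extended chain commonly elutes like a globular protein two to three times its mass. Your intact mass confirms the right product, and light scattering, which doesn't depend on shape, shows that it is monomeric.

For the labelled batch, I'd keep the conditions that worked in your test and plan around a few points.

- A litre of M9 with 1 g of 15N ammonium chloride is a sensible starting scale. Add 2 to 4 g of 13C glucose for the assignment sample only, and check the yield in unlabelled M9 first if you haven't already.
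- About 50 to 100 µM protein is usually enough for time courses, while 200 to 500 µM makes assignment easier. If you have no tryptophan or tyrosine, measure concentration at 205 nm.
- Amide signals are best at around pH 6.5 to 7 and a low temperature. If the kinase needs warmth, stop aliquots with excess EDTA and record them cold.
- Start with 1 to 2 mM neutralised ATP and 5 to 10 mM magnesium chloride, keeping ATP in excess over the total sites. Buffer well, since phosphorylated residues are very sensitive to pH drift.
- Record your reference spectrum in the complete reaction buffer before adding kinase, so that magnesium binding to the acidic stretches isn't mistaken for modification.

Phosphoserine and phosphothreonine amides usually move markedly downfield in the proton dimension, so leave room for them. A few weak extra peaks are likely to be cis proline forms, and the band may run slower still once phosphorylated. Go ahead and order the medium.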